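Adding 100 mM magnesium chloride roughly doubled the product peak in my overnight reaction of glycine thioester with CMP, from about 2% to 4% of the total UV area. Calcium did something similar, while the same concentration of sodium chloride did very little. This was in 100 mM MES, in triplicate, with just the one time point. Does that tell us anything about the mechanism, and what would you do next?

It suggests a divalent ion effect, but doesn't yet establish a mechanism. CMP's dianionic phosphate can strongly suppress acylation, probably by raising the diol's pKa, and my best guess is that the metals bind it and partly relieve that suppression. They could also activate the thioester or change the ester's lifetime, which one time point cannot distinguish. Ionic strength remains possible too, because matching 100 mM magnesium chloride takes 300 mM sodium chloride.

The suppression may not hold in every system, so next I would compare CMP with cytidine, each with no added salt, 300 mM sodium chloride or 100 mM magnesium chloride. Set the pH after adding everything and recheck it at the end, since a 0.3 unit difference could explain a doubling. Sample at about 1, 2, 4, 8 and 24 hours into cold dilute acid, following both ester and donor.

If magnesium helps only CMP, phosphate binding is likely, and a titration from 10 to 200 mM is worth doing. If it helps cytidine equally, suspect an effect on the donor or diol. If sodium now matches it, charge screening is enough. Faster initial formation indicates promoted acylation, while the same initial slope with a higher plateau points to slower loss of ester or donor.

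If you are modelling an RNA end and cytidine clearly beats CMP, continue with cytidine. RNA's terminal residue carries a singly charged phosphodiester and reacts more like the nucleoside.

Quantify against cytosine-containing peaks only, because total UV area changes as the thioester is consumed. Also confirm the product by its mass and its reversion to CMP in mild base.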